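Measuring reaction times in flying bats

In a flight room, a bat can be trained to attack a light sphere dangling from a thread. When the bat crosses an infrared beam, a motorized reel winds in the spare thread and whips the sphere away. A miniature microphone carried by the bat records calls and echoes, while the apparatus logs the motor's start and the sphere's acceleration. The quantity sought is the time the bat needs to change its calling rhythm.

The clock should start with the bat's own echoes. Both the motor signal and the first acceleration come too soon, since the reel must tension the thread and swing the attachment point round before the sphere travels. A rotating sphere sounds almost unchanged, so this mechanical delay would be wrongly credited to the bat.

Filter the recording to the call band, extract its envelope, and place the segments following successive calls side by side. Convert delay to distance by multiplying by half the speed of sound, which is about 343 m/s in air. Where the sphere outpaces the bat, its trace falls and then rises sharply. Measure from that corner to the first above-chance change in call intervals. If the sphere never outpaces the bat, use the first abrupt change of slope. The accelerometer serves to grade the vigour of each pull.

Underwater tethers can introduce about 100 ms, but this figure cannot be assumed for a reel in air. Determine the gap directly, and examine it for earlier echo changes, particularly if the sphere is replaced by an insect-shaped lure.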